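Dear colleague,

How do you know that a labelled cell is the one you meant to label? A genetic driver used to mark touch-sensing Merkel cells in mouse skin can mark mainly other cells in the mouth. Those respond to pressure too, so their perfectly real signals get assigned to the wrong cell type. A label's selectivity depends on what else is around to receive it. Now consider your project.

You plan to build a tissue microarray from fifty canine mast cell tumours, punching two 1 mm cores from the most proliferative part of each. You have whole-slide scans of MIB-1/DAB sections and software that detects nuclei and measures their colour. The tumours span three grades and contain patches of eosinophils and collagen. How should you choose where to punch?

Any map you draw will rely on one stain in a mixed tissue, and will peak wherever stained cells gather, whatever they are. Brown is your driver, and eosinophils are your oral bystanders. You could spend both cores on inflammation and miss the growing tumour.

In these tumours granulocytes often acquire weak, nonspecific staining, so mapping every brown nucleus can create false hotspots. The mouse problem calls for a different driver, but here the intruders' paleness lets you keep the stain. Measure DAB at each nuclear centre and map only strong nuclei per mm². Begin below 70, on a scale from 0 (darkest) to 255, and adjust on eosinophil patches until granulocytes disappear while clearly labelled tumour nuclei remain. This probably enriches for tumour cells without guaranteeing their identity, so examine each chosen spot under the microscope before you punch.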